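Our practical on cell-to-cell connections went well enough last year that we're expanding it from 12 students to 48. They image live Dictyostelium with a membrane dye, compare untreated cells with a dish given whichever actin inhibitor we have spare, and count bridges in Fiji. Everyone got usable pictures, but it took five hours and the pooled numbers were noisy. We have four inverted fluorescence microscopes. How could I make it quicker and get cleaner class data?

Take analysis off the microscopes and give everyone the same inhibitor, since in Dictyostelium latrunculin can increase bridges while cytochalasin D suppresses them. I'd run 16 groups of three in four staggered waves, each with 25 minutes on a microscope. That is under two hours of imaging, and about three hours per student including briefing and Fiji.

- Have staff plate cells at one density, around 50,000 per cm², in low-fluorescence medium. Stain just before each wave, because membrane dyes internalise quickly.
- Use one batch of latrunculin B at 10 µM for 30 minutes, left on during imaging, against matched DMSO. Untreated bridges are rare, so an increase is much easier to count than a decrease. Pilot it in your medium, watching for retraction threads as cells round up, which pretreating before plating reduces. To show suppression, add a demonstration dish with both latrunculin B and 50 µM cytochalasin D.
- Save the microscope settings, and have each group take five fields per condition in a preset pattern from coded dishes.
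- Define a bridge as a thread joining two cells clear of the glass, and have everyone score the same three practice images while waiting.
- Supply a Fiji macro for display settings and a shared spreadsheet recording bridges, cells, microscope and wave.

Compare bridges per 100 cells, plotting each group's control and treated values as a pair so that differences between microscopes largely cancel. Keep last year's best images for anyone whose dish fails. If time is still tight, let students image one dish for experience and pool counts from a prerecorded set.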